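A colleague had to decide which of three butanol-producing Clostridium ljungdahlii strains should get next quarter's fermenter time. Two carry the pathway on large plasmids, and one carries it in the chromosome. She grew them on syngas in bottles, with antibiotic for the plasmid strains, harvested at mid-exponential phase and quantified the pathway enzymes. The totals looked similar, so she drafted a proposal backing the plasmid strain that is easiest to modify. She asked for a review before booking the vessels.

The booking should wait for a later sample. Strains that look alike during exponential growth can differ by stationary phase, and plasmid expression can fall even under antibiotic selection. Sampling early avoids that variation, but the variation may be exactly what separates good producers from poor ones. I recommend the following repeat.

1. Follow optical density, pH and butanol in a pilot of each strain to locate its plateau. Do this again on moving to fermenters, which reach different densities.
2. Harvest as each strain enters stationary phase, before density falls. This is the essential change. Keep gas available so that starvation does not set the timing. Add an early exponential harvest if the budget allows.
3. Match the pH regime and, where resistance permits, antibiotic exposure. At present, antibiotic treatment is confounded with pathway location.
4. Take 15–50 mL from each of three cultures per strain, using more from thin cultures. Chill, pellet at 4,000 × g for 10 minutes at 4 °C, and store at −80 °C. Save the supernatants for butanol analysis.
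5. Quantify the enzymes against peptide standards in nanograms per microgram of soluble protein. Sum by operon as well as overall, since a good total can conceal a weak operon. Include a native carbon-fixation enzyme as a benchmark, without assuming it stays constant.
6. With two harvests, divide late abundance by early abundance. A ratio clearly below one indicates fading. A late sample alone cannot separate fading from expression that was always weak.

She should then check the ranking against final titers and follow the titers if they disagree. The evidence linking late abundance to output is limited and correlative, and applying it to two plasmids in bottles is an extrapolation. Low expression calls for tests for plasmid loss or deletions. If the chosen pathway is later integrated, she should compare again.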